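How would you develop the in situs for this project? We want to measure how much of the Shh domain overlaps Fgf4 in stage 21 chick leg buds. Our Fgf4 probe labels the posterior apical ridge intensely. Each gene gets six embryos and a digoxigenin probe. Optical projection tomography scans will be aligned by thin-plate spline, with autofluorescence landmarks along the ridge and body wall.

Best answer: Notice that your number comes entirely from an interface. Something sitting on a structure is easily scored as having entered it, unless the assay can tell the two apart. For example, T cell recognition of a peptide is taken as proof that it reached a cell's interior, yet some constructs simply attach to display molecules on the outside.

The mechanism differs in your buds, but ridge Fgf4 sits on the mesenchyme that expresses Shh, and can be scored as within it. Heavy NBT/BCIP blots out the ridge in the anatomy channel. Although landmarks set too deep sound as if they should throw its signal outward, it ends up in the mesenchyme. Limited resolution and poor landmarks probably share the blame. You would report a common volume for genes in different tissues, and averaging six embryos would preserve the error.

Develop Fgf4 with peroxidase-linked anti-digoxigenin and fluorescent tyramide, leaving out glutaraldehyde. For Shh, scan a staining series and choose a depth that leaves the autofluorescence intact. Expect some false overlap even then, and check it in unwarped scans and sections before reporting any as coexpression.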